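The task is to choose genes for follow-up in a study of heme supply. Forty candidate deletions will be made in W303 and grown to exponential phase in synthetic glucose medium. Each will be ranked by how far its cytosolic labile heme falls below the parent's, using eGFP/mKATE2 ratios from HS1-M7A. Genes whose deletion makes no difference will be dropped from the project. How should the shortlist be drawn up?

These ratios change when heme leaves or binds the sensor, so an already empty sensor scores a strong depleter like a harmless deletion. M7A is 20-60% occupied in Hap1-defective S288C. With functional Hap1, as in W303, it is often below 10%, though sometimes 40%. Ranking it unchecked could discard your best genes.

Before ranking, calibrate M7A and HS1 in the parent on two days. Use growth in 500 μM succinylacetone for 14-16 hours as empty. For full, incubate with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin for 30 minutes at 30 °C and wash. Occupancy equals (R − R_empty)/(R_full − R_empty).

If both read empty, check calibration and total heme. If M7A clears both limits by more than replicate noise, rank with it. M7A at its floor with HS1 well loaded is normal and does not indicate deficiency. In that case try HS1, confirming with lower succinylacetone doses that it detects partial depletion, since its baseline only suggests so. Rank by loss of occupancy, and drop no gene on a flat reading from an empty sensor.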